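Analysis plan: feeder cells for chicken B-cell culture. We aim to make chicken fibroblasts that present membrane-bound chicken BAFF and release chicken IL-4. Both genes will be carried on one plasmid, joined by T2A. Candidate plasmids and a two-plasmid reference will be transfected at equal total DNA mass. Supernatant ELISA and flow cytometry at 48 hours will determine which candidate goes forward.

These readings arise from proteins that share a transcript but must each reach a different destination. BAFF is a type II membrane protein, and such proteins can barely reach the surface when encoded after a secreted partner, even though secretion continues. We will therefore not rank candidates by ELISA alone. BAFF–T2A–IL-4 will be our default despite its extracellular remnant. Because this preference is extrapolated from a single mouse pair, we will compare both orders with the reference, scoring BAFF-positive intact cells and rejecting any order that loses either product.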